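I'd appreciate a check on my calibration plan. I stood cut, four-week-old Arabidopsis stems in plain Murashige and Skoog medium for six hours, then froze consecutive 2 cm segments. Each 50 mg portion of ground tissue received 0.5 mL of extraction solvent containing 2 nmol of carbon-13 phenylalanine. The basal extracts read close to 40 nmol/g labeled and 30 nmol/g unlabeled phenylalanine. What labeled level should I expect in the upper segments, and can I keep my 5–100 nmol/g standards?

Keep your standards, and expect the equivalent of about 40 nmol/g labeled phenylalanine at every height.

Upper segments need a much lower range when label is fed through the cut end of a living stem. The lignifying base then appears to capture and consume it, leaving some 20–30 times less free label higher up. Your label arrived in the extraction solvent, after the segments had been separated and ground. Every tube received the same amount, and the base had no opportunity to intercept any.

1. Calculate the expected level as the amount added divided by tissue mass. Here, 2 nmol divided by 0.050 g gives 40 nmol/g, or nominally 4 µM in the solvent. Use the actual weight for each sample.
2. Prepare unlabeled standards at 0.5, 1, 2.5, 5 and 10 µM. At your ratio of tissue to solvent, these correspond to 5–100 nmol/g. Native phenylalanine should be in the tens of nmol/g all along the stem, so one curve should serve.
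3. Include labeled phenylalanine at 4 µM in every standard, matching the samples.
4. Run a solvent blank and a blank containing only the labeled compound. These reveal carryover and any unlabeled impurity in the spike.
5. Plot the ratio of unlabeled to labeled peak area against standard concentration, and fit the curve.
6. Inject the extracts in random order and read their concentrations from the curve. Multiply each value in µM by 0.5 mL and divide by the tissue mass in grams to obtain nmol/g.
7. Compare labeled peak areas across the run. They should be similar, so investigate a weak one for pipetting error, sample loss or ion suppression.

If an extract falls outside the curve, extend the standards to cover it. Otherwise, process the upper segments exactly as you did the basal ones.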